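Tagged fragments of the yeast protein Sup35 are meant to let people follow its prion aggregates. I read today that adding one can wipe out the size difference between mutant and normal aggregates, possibly by recruiting helper proteins that offset the mutation.

Genetic driver lines are meant to reveal fly neurons, yet a line can apparently shorten the branches it labels, perhaps through toxicity. Every brain from that line is then suspect. Both tools can alter what they display.

That brings me to my own job.

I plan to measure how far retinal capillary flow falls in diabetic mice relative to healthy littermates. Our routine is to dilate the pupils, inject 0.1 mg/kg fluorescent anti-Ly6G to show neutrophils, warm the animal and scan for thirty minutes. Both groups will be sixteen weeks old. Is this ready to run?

I too would see only labelled specimens, with any disturbance built in. My antibody is the fragment, and leukocyte plugging in diabetic vessels is the defect it might conceal, shrinking my deficit. Unlike a driver line, however, it can be withheld until mid-session.

So the order must change. Without depleting neutrophils, this dose can raise brain flow in amyloid mice but not wild-types, probably by loosening adhesion. Even there, labs' results are mixed, and for retina I have only a suspicion. I will take the deficit from pre-injection scans, then check by rescanning both groups over thirty minutes after antibody or vehicle.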